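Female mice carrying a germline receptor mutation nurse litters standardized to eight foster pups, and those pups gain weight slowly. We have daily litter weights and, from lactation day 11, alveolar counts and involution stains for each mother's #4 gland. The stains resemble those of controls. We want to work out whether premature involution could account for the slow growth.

The weights reflect five gland pairs, but the stains sample one. Write total milk as M = m₁ + m₂ + m₃ + m₄ + m₅. Pairs can regress independently, so m₃ can collapse, lowering M, while #4 stains normally. A negative #4 therefore cannot exclude involution.

It follows that we should inspect every pair and analyze both #3 and #4 in each mother. Against position-matched controls, look for alveolar loss, elevated pSTAT3 and cell death, and diminished pSTAT5. Evidence for choosing #3 is thin, so test whether d = (#3 value − #4 value), calculated per mother, differs by genotype.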